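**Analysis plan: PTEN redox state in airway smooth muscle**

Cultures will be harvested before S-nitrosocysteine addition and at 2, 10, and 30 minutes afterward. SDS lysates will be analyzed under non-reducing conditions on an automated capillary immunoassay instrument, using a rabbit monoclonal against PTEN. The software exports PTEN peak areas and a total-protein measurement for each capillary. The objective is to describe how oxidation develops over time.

We will report **100 × (1 − R_time/R_untreated)**, where R is reduced-peak area divided by total protein, never by summed PTEN. S-nitrosocysteine can leave oxidized PTEN poorly recognized by antibody, so oxidized/(oxidized + reduced) would read low.

Split lysates, free of excess alkylator, will receive vehicle, 20 mM DTT, or 20 mM ascorbate for 30 minutes at 25°C in darkness, followed by maleimide quenching. Full DTT recovery will indicate reversible oxidation. No recovery with ascorbate, verified on a known S-nitrosothiol, will support a disulfide. Because evidence comes from one antibody on blots, these controls will also test our platform.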